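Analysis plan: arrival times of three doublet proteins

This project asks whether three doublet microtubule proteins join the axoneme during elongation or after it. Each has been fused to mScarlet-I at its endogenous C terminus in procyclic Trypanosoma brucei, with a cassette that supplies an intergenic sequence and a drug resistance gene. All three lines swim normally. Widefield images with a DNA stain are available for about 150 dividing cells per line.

The cassette displaces each gene's 3′ untranslated region (UTR), a major site of expression control in trypanosomes. That change, or interference from the tag, may let a normally late protein enter growing flagella while still localising correctly. The evidence for this artefact is narrow and qualitative, so each candidate will be checked directly.

Before assigning any timing, we will build N-terminal mScarlet-I lines retaining the native 3′ UTR, recording any 5′ UTR replacement.

We will score cells with two kinetoplasts and one nucleus, taking the posterior flagellum as new and excluding very weak signals. Background-subtracted intensity per unit length in the new flagellum will be divided by that in the old, then plotted against new flagellum length for each construct.

Ratios near one at both termini will support incorporation during elongation. A preference for the old flagellum confined to the N-terminal line will be provisionally classed as late incorporation. Any disagreement will be resolved by immunofluorescence of untagged cells. Where a second line cannot be made, conclusions will be restricted to the fusion.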